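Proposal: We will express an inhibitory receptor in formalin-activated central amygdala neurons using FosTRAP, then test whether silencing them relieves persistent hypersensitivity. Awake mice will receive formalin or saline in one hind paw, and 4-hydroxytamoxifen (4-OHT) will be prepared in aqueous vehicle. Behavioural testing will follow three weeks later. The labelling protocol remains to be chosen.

Review: The sole reference group undergoes something substantial. When a reference produces the measured outcome by itself, a real effect can vanish in the comparison. Antiviral coatings can seem useless beside bare stainless steel, for example, because prolonged wet contact with steel already depletes some viruses. Brief drying, during which steel is inactive, reveals the coating's effect.

Your steel is the sham injection, since being held and pricked recruits amygdala neurons. Early 4-OHT would put the receptor into those cells in both groups. Silencing might then affect both similarly, and you could wrongly reject a pain-specific population.

You also need conditions in which the control is quiet. Peak Fos suggests dosing at one hour, but saline labelling remains elevated even at two. By five it is near baseline, while formalin labelling endures. Specify 50 mg/kg 4-OHT five hours after injection. As that timing rests on preliminary evidence, first check that saline counts resemble a 4-OHT-only group and that formalin counts clearly exceed both.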